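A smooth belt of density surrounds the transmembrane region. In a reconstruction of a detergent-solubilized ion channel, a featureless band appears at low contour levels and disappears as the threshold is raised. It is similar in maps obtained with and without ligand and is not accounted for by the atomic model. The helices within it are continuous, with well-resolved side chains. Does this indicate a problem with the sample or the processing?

No, this is almost certainly the detergent micelle, and it is expected around a solubilized channel. Detergent and any copurified lipid cover the hydrophobic surface, but their positions differ from particle to particle, so they average into a smooth band that disappears before the protein does as you raise the threshold. Its presence with and without ligand fits that explanation, and the continuous helices and clear side chains show that it has not prevented good alignment.

You can leave it unmodelled and carry on. A few things will help as you finish the structures:

1. Inspect the boundary between the belt and the protein. Elongated densities that persist at higher contour and appear in both half maps may be ordered lipids or detergent. Model only the portions you can see, and be cautious about naming a lipid without a clear headgroup.

2. Compare the two maps at the same resolution and with matched amplitude scaling. Small differences within the belt are common and should not be read as ligand binding.

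3. Use a soft mask for resolution estimates, since a tight edge cutting through the micelle can inflate the FSC. The phase-randomized curve will reveal this. Poor local resolution in the belt itself is normal.

4. For figures, show the sharpened protein map inside a transparent, low-pass filtered map at lower contour. The belt then usefully marks the approximate position of the membrane. If you hide it, say so in the legend, and deposit the unmasked half maps as usual.

There is no need to change detergent or subtract the micelle. If you later want more detail in a peripheral helix, non-uniform refinement is a sensible first choice because it reduces the influence of disordered regions on alignment. For the paper, it is enough to say that the unmodelled density surrounding the transmembrane domain is attributed to the detergent micelle.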